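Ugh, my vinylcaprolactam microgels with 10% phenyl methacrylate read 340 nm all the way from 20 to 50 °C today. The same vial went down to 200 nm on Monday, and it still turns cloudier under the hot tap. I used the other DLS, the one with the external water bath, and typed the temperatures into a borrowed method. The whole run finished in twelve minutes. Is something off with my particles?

Your particles are almost certainly fine, since they still cloud under the hot tap. Most likely the sample never warmed up: twelve minutes is too short for a water bath to step from 20 to 50 °C and equilibrate. Check these in order:

1. The bath may not follow the software. Enter 50 °C and watch its display. If nothing changes, enable remote control or set it by hand.
2. The borrowed method may not wait for the temperature. Make it reach each setpoint, then hold for 10 minutes.
3. Water may not be reaching the cell. If the bath gets hot but the holder stays cold, check the pump, valves, water level and hoses.

Before repeating the ramp, take one measurement at 50 °C, confirming the temperature with a probe in a cuvette of water in the holder. You should get about 200 nm. Make sure the method uses the actual temperature and matching viscosity, because water falls from 1.00 to 0.55 mPa·s over this range.

Then allow three to four hours for a run in 2 to 3 °C steps, with the cuvette capped. If a sample confirmed to be hot still reads 340 nm, measure that same dilution on Monday's instrument to separate a sample problem from an instrument problem.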